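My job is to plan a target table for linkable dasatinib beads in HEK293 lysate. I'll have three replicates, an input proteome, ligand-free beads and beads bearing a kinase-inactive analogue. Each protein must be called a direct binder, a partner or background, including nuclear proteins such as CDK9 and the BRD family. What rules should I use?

I needn't fear mistaking mere abundance for enrichment, since I'll have the input proteome.

The tempting rules all define a target by the activity that the compound was made for. But a molecule can occupy a second kind of pocket, and a control lacking the first activity may keep the second. Those targets then get explained away or subtracted. I could lose BRD4 to "CDK9 partner", or the whole family to "background" if the analogue binds them too.

Diverse kinase ligands enrich BRD2, BRD3 and BRD4 together, VI16743 clearly and linkable dasatinib more weakly, probably through their bromodomains. So I'll define background with ligand-free beads only. If the three exceed it, even modestly, I'll enter them as putative direct binders, whether or not CDK9 appears or I can spot an acetyl-lysine mimic.

Then I'll titrate free ligand, a BET bromodomain inhibitor and MgATP separately. I'll strengthen the call only if the BET inhibitor displaces them and they stay while the kinases leave.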